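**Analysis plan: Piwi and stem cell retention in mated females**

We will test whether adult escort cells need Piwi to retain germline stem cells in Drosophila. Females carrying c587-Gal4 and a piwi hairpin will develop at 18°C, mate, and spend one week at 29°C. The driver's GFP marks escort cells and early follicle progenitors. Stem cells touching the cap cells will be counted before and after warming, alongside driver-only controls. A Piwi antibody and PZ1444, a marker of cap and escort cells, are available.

Counts will be interpreted against Piwi staining. In the fly germarium, this schedule preserves nearly normal appearance until the shift, yet Piwi still ends up reduced in the GFP-negative cap cells.

We will stain both genotypes at both times, identifying cells by PZ1444, position and shape, and including the adjacent terminal filament. Cap cells normally contain less Piwi than escort cells, so each type will be compared with its own control, whose signal must clearly exceed background. Reduction at either time will count as depletion.

If Piwi is low before warming, we will stain flies carrying the hairpin without Gal4 and replace the hairpin if it acts alone. Otherwise, our first attempt at sparing cap cells will be Gal80ts, which inhibits Gal4 in the cool.

*A collaborator asks, "Can we count on Gal80ts to fix it?"*

No, it is unproven for this purpose, and any Gal4 in adult cap cells would be released on warming. We will restain at both times and, until staining shows selective loss, attribute the phenotype to one or more of the depleted types.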